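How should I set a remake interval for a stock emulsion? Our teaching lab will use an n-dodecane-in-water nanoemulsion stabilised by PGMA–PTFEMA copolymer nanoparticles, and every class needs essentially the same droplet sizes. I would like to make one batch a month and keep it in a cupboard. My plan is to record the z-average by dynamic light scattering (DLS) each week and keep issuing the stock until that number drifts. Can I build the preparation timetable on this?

A z-average can stay almost level for weeks while this emulsion coarsens. Oil passes through the water from small droplets to large ones by Ostwald ripening, and after a month at room temperature you should expect about twice the initial DLS polydispersity. Your rule could therefore give the last class different droplets from the first. Even if the missed growth should turn out to be a quirk of how the scattering is analysed, your timetable needs a measurement that shows it, and analytical centrifugation does.

1. Prepare replicate batches and store them in the cupboard. Measure them by centrifugation and DLS when fresh, then weekly for four weeks.
2. For centrifugation, dilute to 1.0% v/v droplets and load 2 mm cells. Run at 500, 1000, 2000 and 4000 rpm, collecting 200 profiles at each speed, 10 s apart.
3. Enter 0.75 g/cm³, the density of n-dodecane, for the droplets. This neglects their denser coating, so read the sizes as relative values.
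4. Overlay each week's volume-weighted distribution on the fresh one. This is the step that sets your interval. Look for movement to larger sizes, a tail of coarse droplets or an extra peak.
5. Tabulate the mean and standard deviation of each distribution, with DLS polydispersity as a rougher indication of width.
6. Find the first week in which the size, width or coarse fraction has increased by more than the scatter among replicates. Count the stock as changed from then, however steady its z-average.

If you cannot get time on an analytical centrifuge, begin with polydispersity and an optical microscope, which will show only droplets of roughly a micrometre and upwards.

Set the remake interval to the last age at which the whole distribution still matches the fresh one. If it has already changed at one week, make a new batch for each class.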